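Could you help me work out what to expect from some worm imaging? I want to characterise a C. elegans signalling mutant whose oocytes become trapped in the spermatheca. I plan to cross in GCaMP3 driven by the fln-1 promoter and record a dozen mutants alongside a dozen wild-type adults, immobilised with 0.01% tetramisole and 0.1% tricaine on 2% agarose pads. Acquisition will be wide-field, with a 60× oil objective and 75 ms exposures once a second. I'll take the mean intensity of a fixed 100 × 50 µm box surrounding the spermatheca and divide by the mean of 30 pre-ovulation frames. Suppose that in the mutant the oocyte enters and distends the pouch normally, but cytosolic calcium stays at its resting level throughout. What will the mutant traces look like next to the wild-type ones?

Dividing a fixed region's fluorescence by its baseline works best in cells that hold still and keep their shape. GCaMP3 has no reference channel, so the method relies on a constant amount of indicator contributing to the measurement. Your spermatheca stretches from a crumpled bag into a thin shell around a dark oocyte, so it is worth asking whether shape alone could produce a signal.

Stretching certainly lowers the brightness per pixel of tissue, but it conserves the indicator. Your box surrounds the organ, so its mean is total light divided by a constant area, and wide-field collection retains much of the light from walls that leave focus. To mimic a wild-type response, geometry would have to raise that total by something approaching twofold. Blur beyond the box edges, scattering by the oocyte and displaced autofluorescent gut should give, as a rough estimate, shifts of ten or twenty percent. A tight outline or a single confocal plane would be much more vulnerable.

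The baseline also needs to come from an empty, resting pouch, which an older trapping mutant may no longer have. Recording the first ovulation in young adults of both strains takes care of that.

I would expect essentially flat mutant traces near 1, perhaps with a small step or dip at entry and a slow bleaching drift, continuing while the oocyte stays trapped. Wild-type traces should rise clearly, typically with a transient around entry followed by pulses that build over several minutes as the pouch constricts, then return towards baseline after exit. Size the box position for the fully distended organ and align the traces on entry, and the difference should be readily visible.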